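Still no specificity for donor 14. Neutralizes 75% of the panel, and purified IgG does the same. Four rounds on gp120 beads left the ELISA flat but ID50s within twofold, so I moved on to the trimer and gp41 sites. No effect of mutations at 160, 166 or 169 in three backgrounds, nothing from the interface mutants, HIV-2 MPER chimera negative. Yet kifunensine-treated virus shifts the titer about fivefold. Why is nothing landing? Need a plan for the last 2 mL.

My best bet is the V3 glycan supersite, which I skipped when the adsorption came back negative. N332-dependent plasma activity can survive gp120 adsorption even though the familiar monoclonals bind monomers. The flat ELISA only shows that I removed antibodies binding that particular gp120. If it lacks N332 or carries different glycans, or the neutralizers prefer trimers, they would stay behind. How often this happens is uncertain and may vary by cohort, so I need to check with knockouts. Kifunensine suggests glycan involvement without locating it: increased sensitivity would fit the high-mannose patch, while resistance would suggest a need for processed glycans.

Next likeliest is a mixture, where each specificity covers for the other on single mutants. An atypical apex or interface response remains possible. Lower on my list, given the failed depletion, is a trimer-preferring CD4 binding site antibody influenced by nearby glycans.

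I'll spend the 2 mL in this order, using leftover IgG first:

- Before thawing anything, I'll check the bead gp120 for N332 and for PGT121 and PGT128 binding, though good binding won't exclude the site. I'll also compare sensitive and resistant panel sequences at 332 and 334, and fingerprint the existing titers.
- About 300 microliters goes to N332A, N301A and the double mutant in at least four sensitive backgrounds, ideally across subtypes, alongside N276A and N279A. The double matters because these antibodies can use neighboring glycans. Parents and PGT128 and VRC01 controls go in the same run. Consistent threefold losses count as a hit and outweigh the failed adsorption. For partial effects, I'll try N295A, V3 base changes at 324 to 327, and N160K/N332A for a mixture.
- About 500 microliters goes to adsorption with gp120 and stabilized trimer from a strain this donor neutralizes well, plus blank beads. Depletion by both means my original gp120 was the wrong one. Depletion by trimer alone supports a trimer-preferring response, which could still be N332-dependent. I can then repeat with mutant proteins to locate it.
- If nothing lands, 500 to 700 microliters goes to polyclonal Fab mapping by negative-stain EM on that trimer, remembering that it shows binding rather than neutralization.

The last 500 microliters stays frozen. If PBMCs exist, sorting with the trimer that depletes is my fallback, since monoclonals would resolve a mixture.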